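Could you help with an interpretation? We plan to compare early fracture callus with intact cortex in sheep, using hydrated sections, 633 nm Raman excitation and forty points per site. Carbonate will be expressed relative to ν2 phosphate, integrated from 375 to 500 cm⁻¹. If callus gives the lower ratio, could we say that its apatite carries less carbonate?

Your two sites differ in how much other material accompanies the thing being measured. If that material shares the detection window, its behaviour gets reported as a property of the target. Something similar may explain why the supposedly stable voltage indicator Archon1 seems to bleach quickly in lamp-lit brain slices: possibly it is the tissue's own glow that fades.

For you, the accompanying material is organic matrix, whose shoulder at roughly 380–410 cm⁻¹ falls inside your integral. Early callus has more matrix per unit of mineral, so it could give a lower ratio with identical apatite.

You can't draw that conclusion until the shoulder is excluded. Don't run the baseline through it, as that sacrifices true phosphate. Instead, fit the same range with four phosphate Gaussians and an organic Gaussian restricted to 388–397 cm⁻¹. Check that the organic area tracks amide III, then recalculate the ratio from the four phosphate areas alone and see whether the difference survives.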